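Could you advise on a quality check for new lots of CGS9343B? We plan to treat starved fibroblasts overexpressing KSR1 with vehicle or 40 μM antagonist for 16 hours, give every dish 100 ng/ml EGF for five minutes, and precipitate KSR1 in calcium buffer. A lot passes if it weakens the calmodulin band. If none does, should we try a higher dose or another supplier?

Your pass mark depends on a control that has itself been stimulated, so first ask what that control will contain. Wherever stimulation breaks up a complex, the control has little binding left to lose, and a compound that stops the breakup raises recovery.

That is the case for this pair. EGF strips calmodulin from KSR1 within a minute, leaving your vehicle lane nearly blank. Active CGS9343B blocks the release without altering resting binding, so a good lot gives the stronger band. Your rule would reject working material from every supplier.

Keep the dose and rewrite the test. Confirm release in your cells with EGF alone at 0, 1, 5 and 10 minutes. Then run vehicle and each lot both with and without EGF, three times independently, with 1 mM calcium in the lysis and wash buffers. The contrast lasts through hours on the beads. Divide calmodulin by precipitated KSR1 and set resting vehicle to 1. Pass a lot when stimulated vehicle falls close to 0 while both drug samples stay close to 1.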